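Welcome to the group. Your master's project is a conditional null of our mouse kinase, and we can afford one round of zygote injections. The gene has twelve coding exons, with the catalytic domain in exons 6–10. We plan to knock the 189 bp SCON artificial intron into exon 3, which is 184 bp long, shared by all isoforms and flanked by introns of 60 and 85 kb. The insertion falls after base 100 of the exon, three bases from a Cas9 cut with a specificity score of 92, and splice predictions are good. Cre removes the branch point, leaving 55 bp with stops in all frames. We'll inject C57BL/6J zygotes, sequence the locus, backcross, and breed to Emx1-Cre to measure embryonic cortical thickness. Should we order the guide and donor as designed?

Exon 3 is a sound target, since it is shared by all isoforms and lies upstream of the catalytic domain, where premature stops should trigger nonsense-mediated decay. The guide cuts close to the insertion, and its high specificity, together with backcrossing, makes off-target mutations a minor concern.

The insertion also turns one exon into two, of 100 and 84 bases, so each piece needs its own reading frame check. Losing the first piece shifts the frame, as does losing all 184 bases. Losing only the second removes 28 amino acids and leaves everything encoded by exons 6 to 10 intact.

Is there a route to that particular product? It requires the cassette's donor to join exon 4 directly. Before Cre, that donor has a working partner within the cassette. Afterwards the branch point is gone while the donor survives, so exon 4 offers the next usable acceptor. The 55 base remnant would then leave with the intron, and its stops would never be read. Evidence for this route is mixed, with results differing between laboratories. The share of transcripts taking this route and the activity of the shorter protein cannot be predicted from the design, but a supposed null that may still make active kinase is a poor use of a single injection round.

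The order should wait for a revised insertion site. Placing SCON after base 98, for example, leaves 86 bases, whose loss shifts the frame. The new site should be accepted once it shows suitable splice context, a nearby cut and an early stop in the skipped message. Before cortical thickness is measured, RT-PCR from exon 2 to exon 4, with and without Cre, should establish which messages are actually made.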